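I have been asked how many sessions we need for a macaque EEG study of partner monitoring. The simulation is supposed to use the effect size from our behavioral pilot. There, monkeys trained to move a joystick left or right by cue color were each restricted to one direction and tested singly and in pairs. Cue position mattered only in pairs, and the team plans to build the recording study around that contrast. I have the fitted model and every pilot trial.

My session count will only be as good as the solo baseline. A monkey raised on two-choice problems may push in the remaining direction whenever a cue appears. On a balanced schedule, that fixes compatible and incompatible accuracy at one half. The interaction could then look large, and I would be powering a study to detect an artifact.

So my first table will show, for each monkey and condition, how often it moved when it should have and how often when it should have kept still. A wide gap lets me proceed. Two rates near ceiling mean I cannot use this effect size.

In that case I will request a new pilot. We would reward both moving and keeping still appropriately to central cues, extending the hold whenever two successive blocks of 40 reach 80%. After retesting singly and in pairs, I would confirm selective responding, refit the binomial mixed model, and simulate from that.

Position may then matter alone too, leaving little contrast to record. The literature is divided here, which is why we should measure it before budgeting.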